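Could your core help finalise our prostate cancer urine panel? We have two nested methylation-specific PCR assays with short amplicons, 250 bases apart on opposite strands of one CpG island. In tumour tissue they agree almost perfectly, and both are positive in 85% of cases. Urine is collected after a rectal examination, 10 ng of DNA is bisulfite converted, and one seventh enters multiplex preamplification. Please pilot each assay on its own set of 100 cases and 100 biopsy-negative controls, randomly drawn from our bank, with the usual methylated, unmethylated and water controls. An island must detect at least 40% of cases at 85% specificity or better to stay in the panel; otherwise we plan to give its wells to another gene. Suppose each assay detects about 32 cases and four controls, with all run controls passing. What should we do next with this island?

Each assay would fall short of 40%, and with both giving 32 in separate sets, I would not count on sampling luck to close the gap. Passing controls argue against failed conversion or contamination, and 85% positivity in tissue shows that the tumours usually carry the mark. Your rule applies to the island, though, so what would the two assays detect together?

Their agreement in tissue suggests redundancy, but tissue supplies plenty of methylated template. Ten nanograms of urine DNA is about 3,000 haploid genomes, and one seventh is about 430. Bisulfite damage and purification losses may leave only a hundred or so amplifiable copies, mostly from normal cells. If tumour contributes 1% or less, each assay receives around one target molecule or none. Nesting cannot rescue a tube that received none, and a methylated control with abundant template would not reveal the problem.

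After conversion, the two strands are no longer complementary and are separate templates. They are broken, lost and pipetted into the reaction largely independently. One assay can therefore find a molecule in a specimen where the other finds nothing, even though the tumour is methylated at both sites. Because the pilot uses different patients for each assay, it cannot show how often that happens.

If each assay catches 32 of the 85 methylated cases independently, calling either one positive would detect about 52 cases in 100. False positives would total about eight at most, leaving specificity near 92%. That sensitivity is optimistic, since some men shed plenty of tumour DNA and others none, which makes the results overlap. Still, you reach 40% if the second assay adds just eight cases to the first one's 32.

I think that is more likely than not, though far from assured, so keep the wells for now. We should run both assays together on one set of 100 cases and 100 controls, fix the either-positive rule beforehand, and judge the island by that combined result.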